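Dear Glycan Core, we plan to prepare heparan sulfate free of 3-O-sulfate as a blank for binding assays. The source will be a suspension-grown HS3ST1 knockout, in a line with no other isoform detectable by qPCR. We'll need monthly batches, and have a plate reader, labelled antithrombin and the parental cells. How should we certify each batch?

Dear colleagues, your certificate must cover a varied class of structures. A reagent that depends on one local arrangement stays silent on the variants, and its silence looks like absence. In zebrafish egg sugars, a galactose attached to another galactose resists a standard galactose-removing enzyme, so the chain is scored as having none at its tip.

Antithrombin, your handiest option, recognises only some 3-O-sulfated motifs. It could pass a contaminated blank, and subtracting that blank could erase real binding.

Even with undetectable transcripts, background antithrombin binding doesn't show that 3-O-sulfate is absent. On limited evidence, most can survive this knockout. Before scaling up, send us about four million cells of each genotype. We'll purify the chains with a recovery standard, digest with heparin lyases I and II, and run LC-MS/MS against carbon-13 standards for several motifs. Request tetrasaccharides as well as disaccharides, because many of these sites resist complete digestion. Label each batch as depleted only of the structures shown to disappear.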